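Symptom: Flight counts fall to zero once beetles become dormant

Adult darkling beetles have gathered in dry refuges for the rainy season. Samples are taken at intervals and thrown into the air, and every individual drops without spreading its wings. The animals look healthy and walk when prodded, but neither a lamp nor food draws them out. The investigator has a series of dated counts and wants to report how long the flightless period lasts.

**Likely cause**

There may be no flightless period. Tossing reveals ability only if the beetle responds, and dormant individuals can be indifferent to it, as they can to light and food. More throws will not resolve this. Species that shelter from rain may, however, still flee a wet surface.

**Remedy**

Retest on a wet earthen tile from which the beetles cannot walk away.

1. Rest the tile in a plastic tray and run in water to half cover it. Confirm that the exposed area is wet and that water separates it from all the walls. Both conditions are essential.
2. Make a preliminary run with dormant stock, tossing a separate group for comparison. Flight under either treatment establishes ability.
3. Use the takeoff times to set a cutoff with ample room after the slowest, since no standard period exists.
4. Transfer about 20 randomly selected beetles to the tile and watch without interfering. Where independent data are required, transfer one at a time to prevent them from stimulating each other.
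5. Log those that fly off as capable and those left behind as showing no flight. Give water entries their own column.
6. Retest each month until after arousal, matching the cutoff, depth and time of day. State how many flew and how many were tested.

**If the problem persists**

If beetles escape on foot, restore the water gap. If they readily swim or tolerate wetness, look for another stimulus. If all remain still, check the equipment with active beetles when available and try a different way of provoking escape. Flight muscles really do break down in some diapausing species, but confirm this by dissection before reporting it.

**Limits of the fix**

The supporting evidence is thin, being qualitative and confined to one tropical species, so do not skip the preliminary run. A takeoff says nothing about sustained flight, and the rate at which capable beetles go undetected is unknown.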